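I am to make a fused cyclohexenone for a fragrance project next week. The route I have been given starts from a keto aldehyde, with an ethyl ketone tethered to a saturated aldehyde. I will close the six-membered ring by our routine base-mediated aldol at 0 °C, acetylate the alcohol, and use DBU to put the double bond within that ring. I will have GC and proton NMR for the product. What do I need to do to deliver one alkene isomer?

The acetylation and DBU steps remind me of the open-chain version of this chemistry. There, a complex ethyl ketone enolized with LiTMP above −30 °C and added to a saturated aldehyde gives something like 3:1 E/Z after elimination, while stopping at −50 °C gives excellent E selectivity. If I were joining two such fragments, I would keep the enolate cold and compare it with a warmed one.

My double bond, though, will lie inside a six-membered ring. The ring residues have to be cis across it, because a trans cyclohexenone is far too strained to isolate. Nothing about the enolization can change which geometry I put in the vial, so paired cold and warm runs would tell me nothing about it.

I still need the ordinary checks that the intended ring has closed, the acetate has gone and the alkene is conjugated. NMR and GC will cover identity and purity. I will run the aldol at 0 °C as written, then acetylate, eliminate and purify.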